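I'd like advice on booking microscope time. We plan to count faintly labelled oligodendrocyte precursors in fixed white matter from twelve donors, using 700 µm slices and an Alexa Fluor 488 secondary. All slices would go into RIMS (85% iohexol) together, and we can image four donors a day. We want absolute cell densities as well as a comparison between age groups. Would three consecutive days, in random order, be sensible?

Before fixing dates, look at what every slice shares: one supporting chemical at a single, very high concentration. In such excess, a substance's incidental chemistry can impair the process that it was added to assist, and randomising cannot expose something that never varies. Photochemists find that concentrated ascorbate, intended to feed electrons to dye aggregates, can disperse and inactivate them, probably by ousting the ions that bind them.

For you, iohexol assists imaging while weakening the light you need. Faint cells could be missed in every donor, lowering densities, and a group with weaker staining could appear to have fewer cells.

Iohexol dims Alexa Fluor 488 and other xanthenes. The reason is unknown, but less iohexol means less loss. Build the schedule around OPTIClear, which has 32% iohexol and regains refractive index from 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7–8). It still costs some signal, so use a spare slice to check detection at full depth. Signal also declines during long storage in it, so keep slices in PBS and stagger their transfer. Mix the age groups within each day, and give every slice the same six hours at 37 °C just before imaging.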